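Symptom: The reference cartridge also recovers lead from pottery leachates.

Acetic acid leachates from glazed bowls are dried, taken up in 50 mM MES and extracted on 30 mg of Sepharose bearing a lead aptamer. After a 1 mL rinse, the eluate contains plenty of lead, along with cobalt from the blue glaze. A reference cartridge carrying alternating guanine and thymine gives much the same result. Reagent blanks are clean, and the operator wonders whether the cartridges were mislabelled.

Likely explanation: Correctly labelled cartridges behave this way in MES. The buffer leaves many nonspecific sites free to capture divalent metals, masking the contribution of the sequence. Reordering the DNA would reproduce the problem.

Corrective action: Replace MES with unbuffered 5 mM MgCl₂ and increase the rinse to 5 mL. These changes matter most. Take up each residue in 1 mL of this solution and verify that both sample and medium are at pH 6.0. Equilibrate the bed with 5 mL beforehand, and hold everything at 4 °C through the rinse. For elution, soak the bed three times for seven minutes in 250 µL of room-temperature 1 mM EDTA at pH 6.0, collecting each portion.

Verification: Track a standard containing 30 ng of each metal through all fractions. Reference lead recovery should fall to about a tenth, while the aptamer returns about four-fifths with little cobalt. Performance with glaze leachates is not established, so test a spiked one on both cartridges. Dilute samples to keep lead below roughly 250 ng. Copper from glazes binds both sorbents and will not be removed.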